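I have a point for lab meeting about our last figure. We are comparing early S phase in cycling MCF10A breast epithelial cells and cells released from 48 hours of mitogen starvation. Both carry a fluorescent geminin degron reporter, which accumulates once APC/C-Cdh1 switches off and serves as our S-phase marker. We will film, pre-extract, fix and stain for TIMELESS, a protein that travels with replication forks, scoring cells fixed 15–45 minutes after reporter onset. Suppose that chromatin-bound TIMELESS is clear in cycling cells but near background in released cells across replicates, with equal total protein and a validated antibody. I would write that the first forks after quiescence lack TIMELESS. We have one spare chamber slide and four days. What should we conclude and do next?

The number you will record is extraction-resistant TIMELESS in nuclei whose reporter recently appeared. For that to mean TIMELESS per fork, APC/C-Cdh1 must switch off, origins must fire soon afterwards, enough forks must exist to give a signal, and their TIMELESS must survive extraction and be stained.

Failed staining or a shortage of protein is unlikely, given the validated antibody, clear cycling signal and equal totals. Uneven extraction is also a poor explanation for a difference that follows the condition across replicates. Slower reporter accumulation after starvation would make you score cells later in S phase, when forks should be plentiful.

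The step that remains untested is origin firing. Your reporter shows that a degradation pathway has stopped, whereas firing also requires licensed origins and sufficient CDK2 and DDK activity. These events are close together in cycling cells, but cells leaving quiescence have to rebuild their replication machinery and license origins afresh. They could turn on the reporter and then wait well beyond 45 minutes, or fire only a few origins. Either would give near-background TIMELESS in every replicate with perfectly normal forks. I think this is more likely than forks lacking a core component, although your data cannot yet distinguish them.

Use the slide to repeat both conditions with a ten-minute EdU pulse immediately before pre-extraction. Starting starvation today leaves about a day for release and filming and another for staining and analysis. Because cells enter S phase asynchronously, one fixation will capture your original window along with cells several hours past onset. Compare TIMELESS between conditions at matched EdU intensity, so that sparse forks are not mistaken for altered ones.

If released cells in your window are EdU-negative and gain TIMELESS as EdU appears, the finding is a delay between reporter onset and replication. If they incorporate EdU comparably but lack TIMELESS, your interpretation has real support. Until then, write only that chromatin-bound TIMELESS is low shortly after reporter onset in released cells, and leave forks out of the sentence.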